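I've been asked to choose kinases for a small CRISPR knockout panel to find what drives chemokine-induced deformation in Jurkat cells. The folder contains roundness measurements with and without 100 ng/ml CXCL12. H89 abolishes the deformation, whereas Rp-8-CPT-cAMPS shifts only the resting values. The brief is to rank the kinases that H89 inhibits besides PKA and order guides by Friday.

The whole panel assumes that PKA has been excluded, and I don't think it has. The resting shift suggests that the Rp compound is active. Because it competes with cAMP, it could simply be losing once chemokine arrives. I can't assume that Gi coupling lowers cAMP, either. In CEM cells, CXCL12 raises it rapidly, with calcium at least partly responsible.

Before ordering, I need the experiment repeated at 25 and 100 ng/ml, with the antagonist fixed at 200 µM for 30 minutes. Vehicle-treated cells must still deform convincingly at the lower dose. I'll compare five-minute roundness changes after subtracting each treatment's resting value.

I'll also request cell-permeant Ht31 and its inactive control, at 20 µM for an hour, since cAMP cannot outcompete an anchoring disruptor. This reasoning rests largely on drugs in one cell line, so we need biosensor recordings of cAMP and PKA in our Jurkats.

If PKA activates first, the antagonist works at 25 ng/ml, and Ht31 agrees, PKA heads my panel. If deformation survives confirmed PKA suppression, I'll rank the alternatives. Meanwhile, PKA stays a candidate.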